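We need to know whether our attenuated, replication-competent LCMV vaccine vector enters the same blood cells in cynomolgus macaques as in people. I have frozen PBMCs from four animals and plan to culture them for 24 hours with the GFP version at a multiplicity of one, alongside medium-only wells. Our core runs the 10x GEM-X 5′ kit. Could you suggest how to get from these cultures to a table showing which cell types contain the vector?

Most people would start by designing virus-specific primers, because arenavirus RNAs have no poly(A) tails and the kit primes with oligo-dT. That is probably wasted work. The unmodified 5′ kit readily captures LCMV and Pichinde vector RNA, possibly through internal priming, although the mechanism is unsettled. In human cultures at your dose, expect roughly a third of monocytes to be positive after a day. The evidence is limited to human cells, so run one animal first and keep an aliquot for GFP flow cytometry.

1. Prepare libraries with the supplied primer unchanged, and sequence at least 30,000 reads per cell. If rare dendritic subsets matter, enrich MHC-DR-positive cells before loading, and still expect only dozens per subset among 3,000 cells.
2. Add the vector's NP, GP, L, Z and GFP coding sequences to the macaque reference as annotated genes. Align every sample to it, including the medium controls. This is the decisive step, since a macaque-only reference leaves vector reads uncounted however many were captured.
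3. Score a cell as positive when any vector gene is detected. Fill your table with positive cells divided by total cells for each animal and cell type.
4. Report depth-normalized NP expression among positives separately, because a frequently positive cell type need not carry the most RNA per cell.
5. Confirm that controls are negative and see whether signal concentrates in monocytes and dendritic cells. Controls cannot reveal ambient vector RNA, so inspect lymphocytes and empty droplets from exposed wells too. Raise the threshold if their background is appreciable.
6. Within each type, compare host expression among positive, exposed negative and control cells.

Consider custom primers only if counts stay poor while flow shows clear GFP. Label the table as detection of vector RNA, since some infections may be missed and a positive cell need not be productively infected.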